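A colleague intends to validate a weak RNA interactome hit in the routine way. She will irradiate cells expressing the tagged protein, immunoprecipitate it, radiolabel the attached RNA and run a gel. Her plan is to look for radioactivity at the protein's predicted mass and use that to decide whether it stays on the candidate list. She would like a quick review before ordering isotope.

Checking one position risks discarding a binder. A minor, slower form can hold the label while the main band shows none, although the evidence is qualitative and limited to one protein. She should probe the same membrane for the tag and assess every reactive band for label, at or just above it, that untagged and no-UV controls lack. Before claiming a subpopulation, particularly a faster one, she must exclude cleavage by comparing direct denaturing lysis with a lysate time course. If a form passes, she should keep the hit without declaring the main form inactive, since bound RNA can label inefficiently.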